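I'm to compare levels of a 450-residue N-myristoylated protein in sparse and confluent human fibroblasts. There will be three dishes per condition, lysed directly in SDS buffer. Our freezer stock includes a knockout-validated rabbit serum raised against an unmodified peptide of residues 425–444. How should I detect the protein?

One small recognition site would be reporting on a protein that may exist in two forms. Totals come out low whenever a variant lacks or hides the feature being recognised. With myristoylation, a serum against an unmodified peptide near the N-terminus can almost miss the modified protein, even on a denaturing blot and with Gly2 outside the peptide. A shift towards that form would then resemble loss.

But that requires an epitope near the lipid. Ours lies over 400 residues away on an unfolded chain, so both forms should present it equally.

An ordinary western with this serum will do. I'll load equal protein, expose within the linear range, normalise to a total-protein stain and compare the two sets of dishes.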